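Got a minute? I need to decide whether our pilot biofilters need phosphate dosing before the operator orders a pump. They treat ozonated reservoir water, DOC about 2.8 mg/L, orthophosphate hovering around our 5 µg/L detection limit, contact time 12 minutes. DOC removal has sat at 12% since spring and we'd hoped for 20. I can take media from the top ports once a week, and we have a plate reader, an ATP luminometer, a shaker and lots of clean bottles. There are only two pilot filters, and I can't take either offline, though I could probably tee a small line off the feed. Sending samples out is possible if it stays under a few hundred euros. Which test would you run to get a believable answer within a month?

I'd tee off the feed and run four small columns packed with your pilot media, two dosed with phosphate and two undosed. That tests DOC removal directly, whereas bottles mainly show whether phosphorus limits growth, which it can do without holding back removal.

Use columns about 25 mm across with 20 cm of mixed top-port media, kept dark and at feed temperature. About 8 mL/min gives your 12 minutes. Run all four undosed for a week, then add 20 µg P/L as potassium phosphate to two for three weeks. A drip from a stock bottle will do, checked daily.

Your hoped-for gain is only about 0.22 mg/L, so spend the money on DOC. Sample the shared feed and four outlets once at baseline and on three dates in the last ten days, making 20 samples. Get a quote first, and ask for precision of 0.05 mg/L or better. Weekly media ATP is useful support, but more biomass alone doesn't justify dosing.

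Order the pump if both dosed columns consistently beat the controls by around 0.15 to 0.2 mg/L. If they don't, shake feed with washed media and phosphate for a week and measure the DOC lost. If only 12 to 15% is biodegradable, look at ozone dose. If much more is, look at contact time.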